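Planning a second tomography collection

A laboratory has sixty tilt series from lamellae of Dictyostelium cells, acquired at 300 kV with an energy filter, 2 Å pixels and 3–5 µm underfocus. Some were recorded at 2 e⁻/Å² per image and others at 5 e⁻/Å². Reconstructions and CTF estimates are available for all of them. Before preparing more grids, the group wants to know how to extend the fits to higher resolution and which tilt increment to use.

Noisy images invite longer exposures, but a CTF program reports two distinct measures of quality. The confidence score describes how well the model matches the spectrum, and it rises with dose. The maximum fitted resolution describes how far out the match holds. In untilted lamella images, it changes little between about 1 and 9 e⁻/Å² and instead follows local thickness. The probable cause is that a thick specimen superimposes many defocus values, damping the outer rings. The main effort therefore belongs at the milling stage.

1. Select from each series the image at zero tilt relative to the lamella plane, which generally differs from stage zero.
2. Enter its score and fitted resolution in separate columns.
3. Measure the distance between the lamella surfaces in the corresponding tomogram.
4. Plot fitted resolution against this distance. Compare the two dose groups only where their thicknesses match.
5. Find the thickness that corresponds to the required resolution, and mill to it or collect from areas that thin. About 180 nm is a sensible initial upper limit for averaging, although it is not a proven threshold for CTF fitting.
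6. Confirm that the new specimens are thinner and that their fits extend further. A better score alone does not show this.

The increment is then chosen for alignment and averaging. A ±60° series contains n = 120/increment + 1 images, each receiving the total dose divided by n. With 120–130 e⁻/Å² available, 3° is a good default and gives 41 images at about 3 e⁻/Å². Finer steps ease patch tracking and might suit smaller targets, but leave less signal per image for per-particle tilt refinement. Steps of 5–10° weaken ribosome template matching.

This guidance rests on narrow evidence, and the thickness relationship is correlational, so the laboratory's own plot should set its expectations. Insensitivity to dose should not be assumed at high tilt, below 1 e⁻/Å² or in thin purified samples, and alignment on gold fiducials may behave differently.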